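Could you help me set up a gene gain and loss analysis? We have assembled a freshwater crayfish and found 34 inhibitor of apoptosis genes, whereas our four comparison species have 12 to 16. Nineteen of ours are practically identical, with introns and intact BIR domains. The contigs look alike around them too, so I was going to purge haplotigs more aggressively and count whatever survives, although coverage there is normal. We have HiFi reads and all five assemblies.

Please hold off on purging. Matching neighborhoods at normal coverage may be real copies of something larger. Integrated DNA viruses can carry intron-containing apoptosis inhibitors, so purging could delete real sequence and still leave viral genes in your count.

1. Identify the shared unit first. Check endogenous virus and repeat collections, then extend a consensus of genomic BLASTN matches outward to its termini. It may span hundreds of kilobases. Keep contigs that look entirely host-like.

2. Annotate it, allowing for splicing. Use profiles as well as protein searches for viral polymerase, capsid and envelope genes, whose amino acid identity may be below 30%.

3. Map it back, choosing a cutoff from the identity distribution. Divide nonoverlapping matched length by consensus length, and check against half the junction count.

4. Compare that number with nineteen, and verify which genes actually fall inside.

5. If the element is viral, tabulate its genes separately and mark doubtful fragments unresolved.

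Screen the other four species likewise. Then resolve alleles among the remaining genes and run gain and loss on those counts.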